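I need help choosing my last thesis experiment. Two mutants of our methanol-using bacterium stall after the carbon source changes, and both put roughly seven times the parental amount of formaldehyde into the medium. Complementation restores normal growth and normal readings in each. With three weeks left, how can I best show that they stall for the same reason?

They may not. One could be overflowing while the other leaks from a normal internal pool, and complementation would fix either. Spend your time comparing cell contents and survival.

Start both mutants and the parent at OD600 0.2 for adequate biomass. Collect pellets and colony counts every two to three hours during the stall. Bead-beat the medium-free pellets, measure formaldehyde by Purpald, and divide each lysate's total by the volume of cells harvested. Raised internal levels with cell death suggest toxicity, whereas parental levels with steady counts suggest wasted carbon. Neither pattern proves causation.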